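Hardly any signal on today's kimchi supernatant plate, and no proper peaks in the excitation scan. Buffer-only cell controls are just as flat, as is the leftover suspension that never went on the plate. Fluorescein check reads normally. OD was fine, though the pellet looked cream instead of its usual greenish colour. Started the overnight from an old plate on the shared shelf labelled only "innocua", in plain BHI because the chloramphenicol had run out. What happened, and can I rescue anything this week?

You almost certainly grew cells without the reporter: either that plate was wild-type Listeria innocua, or the plasmid was lost without chloramphenicol. Today's readings are unusable, but you can repeat in two or three days.

1. Borrow chloramphenicol and streak the verified frozen reporter stock at your usual concentration, typically 10 µg/mL. Inoculate selective broth too, which could let you assay tomorrow.
2. Freeze the remaining supernatants at −20 °C.
3. Before loading samples, check for a greenish pellet, normal excitation peaks and a positive control response.

Without antibiotic, one overnight straight from the verified stock will often do if it passes those checks. If there is no stock, streak the old plate heavily on selective agar and look for fluorescent survivors, or request the strain again.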